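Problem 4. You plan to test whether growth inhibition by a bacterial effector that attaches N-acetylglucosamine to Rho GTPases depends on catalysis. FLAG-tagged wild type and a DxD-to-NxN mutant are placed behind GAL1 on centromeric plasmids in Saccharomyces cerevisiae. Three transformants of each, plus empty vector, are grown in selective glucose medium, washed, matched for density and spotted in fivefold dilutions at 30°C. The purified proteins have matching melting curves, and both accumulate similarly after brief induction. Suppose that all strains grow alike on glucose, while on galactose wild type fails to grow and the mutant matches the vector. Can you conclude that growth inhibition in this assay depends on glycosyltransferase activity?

The inference compares two proteins meant to differ only in catalysis, so it requires that the mutation disable the enzyme without otherwise removing the protein from the experiment. In glycosyltransferases of this kind, the DxD motif helps coordinate the divalent metal and the nucleotide sugar. Replacing both aspartates with asparagine removes the necessary charges while barely changing side-chain size. Misfolding or degradation could also relieve toxicity, but the matching melting curves argue against the first and the similar accumulation against the second. Brief induction is the appropriate time to compare levels, before sickness distorts expression in the wild-type strain.

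The host must also support the reaction. Yeast maintains cytosolic UDP-N-acetylglucosamine for chitin and glycan synthesis and has conserved, essential Rho-family GTPases, including Rho1 and Cdc42. Expression inside the cell bypasses any need for a receptor or secretion system. Catalytic toxicity is therefore plausible in this setting.

The remaining alternatives concern the spotting assay. Equal growth on glucose, where GAL1 is repressed, excludes meaningful differences in starting viability or plating density. Growth of the vector strain on galactose shows that the medium and carbon shift are tolerated, and the mutant's matching growth shows that producing this much tagged foreign protein is not itself inhibitory. Agreement among three transformants carrying low-copy plasmids makes a chance host mutation or copy-number difference an unlikely explanation. Any residual activity in the mutant would not undermine the result, since it is evidently too low to impair growth.

The experiment does not identify which modified protein is responsible, but the stated claim concerns only dependence on catalysis. With little risk of a noncatalytic explanation remaining, the conclusion stands without further controls: growth inhibition in this assay depends on the effector's glycosyltransferase activity.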